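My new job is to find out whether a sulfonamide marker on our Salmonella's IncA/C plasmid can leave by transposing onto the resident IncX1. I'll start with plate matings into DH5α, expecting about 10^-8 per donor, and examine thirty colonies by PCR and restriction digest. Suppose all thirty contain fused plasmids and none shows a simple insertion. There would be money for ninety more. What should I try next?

I would be arguing from an absence, in a sample of exceptional events all gathered in one genetic background. Strong selection can recover several sorts of rearrangement, but a given background needn't display them all. Enlarging the sample only improves my knowledge of that background.

Thirty fusions would suggest that simple insertions are uncommon in DH5α. Ninety more could leave me confidently dismissing a route that is easy to find in another strain. Even a similar transfer frequency in that strain wouldn't tell me that it held the same plasmids.

The next thing to change is therefore the recipient, which can determine the products recovered even when both strains compared are recA⁻. This has no established explanation, and the record across laboratories is uneven, so I can't count on any strain to deliver insertions. I'll have to look.

I'll mate four fresh donor cultures in parallel with counterselectable HB101, E. coli B and DH5α again, taking thirty colonies per strain across the matings. After typing for the marker and both replicons, I'll look for a slightly enlarged IncX1 that has gained the marker. Then I'll transform any such plasmid, and a fusion, separately into the same plasmid-free host, and re-mate into a common recipient and the original. A sharp gain in frequency would suggest that making the product, rather than conjugating it, limited the first round.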